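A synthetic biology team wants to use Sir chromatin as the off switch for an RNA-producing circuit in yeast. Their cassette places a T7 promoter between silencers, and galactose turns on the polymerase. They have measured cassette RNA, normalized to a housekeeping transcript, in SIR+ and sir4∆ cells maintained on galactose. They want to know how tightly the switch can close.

Suppose open templates yield signal A, and a fraction f(t) of silenced templates has escaped after exposure time t. Then repression, the normalized sir4∆ signal divided by the SIR+ signal, is A/[A × f(t)] = 1/f(t). One percent escape gives hundredfold repression, whereas half gives twofold. This cumulative model is unproven, but illustrates why prolonged induction hides strong initial protection.

Therefore, keep t small. Pre-grow in 2% raffinose, add 2% galactose, and sample at 0, 0.5, 1, 2, 4 and 8 hours. Compare near two hours, checking that this cassette is then strongly transcribed only in sir4∆.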